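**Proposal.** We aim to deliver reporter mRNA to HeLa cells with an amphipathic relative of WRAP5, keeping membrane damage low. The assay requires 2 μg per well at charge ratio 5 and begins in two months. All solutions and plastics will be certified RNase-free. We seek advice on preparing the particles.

**Review.** RNase contamination is the customary worry, but your certified materials address it.

The open question is the interval between mixing and use, since ingredients in contact can keep changing what the cells eventually receive. Chitin fragments applied to roots, for instance, are cut by root enzymes during exposure, weakening the stimulus.

Here the diminishing ingredient would probably be free peptide, which can injure membranes. Testing only fresh material might therefore make your carrier look needlessly harsh.

With WRAP5, sparse evidence indicates that particles stored mixed for 30–90 days are much less toxic than fresh ones and still express well. For your peptide this is only a suspicion. Assemble a batch now, keep it at 4 °C for a month, and compare it with a fresh mix on one plate. Measure lactate dehydrogenase release and expression at 24 hours. Adopt ageing if release falls and expression suffices, and suspect lost material if both collapse.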